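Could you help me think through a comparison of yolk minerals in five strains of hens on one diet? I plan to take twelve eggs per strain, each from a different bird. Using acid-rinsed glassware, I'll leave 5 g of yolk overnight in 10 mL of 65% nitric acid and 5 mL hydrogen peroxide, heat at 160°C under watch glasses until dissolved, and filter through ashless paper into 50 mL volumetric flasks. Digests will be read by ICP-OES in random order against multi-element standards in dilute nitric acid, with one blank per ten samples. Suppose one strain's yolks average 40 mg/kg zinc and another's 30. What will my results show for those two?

I'll start with whether the oxidant is sufficient. Five grams of yolk holds roughly 1.5 g of fat and 0.8 g of protein, and oxidising all of it would mean removing about 0.7 mol of electrons. The nitric acid, about 0.14 mol, can accept roughly 0.15 to 0.45 mol, and the peroxide, if 30%, at most another 0.1. The liquid will also boil near 110 to 120°C whatever the hotplate says. I therefore expect incomplete digestion, with some fat surviving to be caught on the filter.

Would that fat take zinc with it? Yolk zinc is mainly bound to protein, which hot acid readily breaks down, and at this acidity the phosphate and fatty acid groups are protonated and release the metal. Zinc is not volatile here, so it stays in the aqueous phase. Erasing the difference would require losing a quarter of the zinc from one strain alone, whereas a rinsed residue should retain a few percent at most from either.

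Next I wonder about the standards, since the digests will contain more acid and dissolved carbon. That can alter nebulisation and emission, plausibly lowering zinc readings by roughly 5 to 15%. Both strains have nearly the same matrix, though, so their ratio should survive. The concentrations are comfortable too: 200 and 150 micrograms in 50 mL give 4 and 3 mg/L, hundreds of times a typical detection limit and within an ordinary calibration range.

I expect your results to show about 40 and 30 mg/kg of fresh yolk, perhaps both slightly low, with the first strain about a third higher. If birds vary by roughly 4 mg/kg, twelve per strain will separate those means clearly. I would warm the digests gradually to limit foaming, rinse the residue into the flask, and use a spiked digest to size any bias in the absolute values.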